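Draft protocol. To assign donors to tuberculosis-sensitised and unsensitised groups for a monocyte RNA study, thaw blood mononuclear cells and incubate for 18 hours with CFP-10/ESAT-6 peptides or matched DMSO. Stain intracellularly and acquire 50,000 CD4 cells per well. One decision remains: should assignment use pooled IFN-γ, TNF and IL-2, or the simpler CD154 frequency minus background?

Comments. Solvent effects come to mind first, but the matched DMSO well covers them. More troubling is sorting people by a small difference between two sizeable counts. Such a difference inherits the noise of both, along with any non-specific response to stimulation. At 0.5% CD154 background, your counting error alone would be about ±0.09 percentage points. Misassigned donors would dilute the sensitised group and blur its RNA signature.

CD154 by itself can greatly overcount sensitisation after overnight culture. The cause isn't established and findings vary among laboratories, so choose cytokines and verify locally:

1. Stain all four markers, and count CD4 cells positive for any cytokine. List CD154-only cells separately.
2. Compare paired wells by one-sided Fisher's exact test with Benjamini–Hochberg correction.
3. Require both a false discovery rate of at most 0.01 and at least threefold background.
4. Before assigning anyone, check that the readout separates local donors with positive and negative interferon-gamma release assays.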